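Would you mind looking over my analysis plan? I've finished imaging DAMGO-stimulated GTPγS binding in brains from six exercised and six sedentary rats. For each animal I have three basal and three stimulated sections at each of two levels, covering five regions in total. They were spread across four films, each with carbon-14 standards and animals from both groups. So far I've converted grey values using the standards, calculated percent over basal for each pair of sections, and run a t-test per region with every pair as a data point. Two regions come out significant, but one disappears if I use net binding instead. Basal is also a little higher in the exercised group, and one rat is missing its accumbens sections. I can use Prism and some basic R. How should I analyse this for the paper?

The main change is to make the rat your unit of analysis. Treating section pairs as independent overstates your sample size, so both significant results need retesting.

1. Calibrate each film against its own standards, subtract background (or nonspecific binding, if measured), and check that readings fall within the standards' range.
2. Average basal and stimulated sections separately for each rat and region, then calculate net binding and percent over basal.
3. Use net binding as the primary outcome, unless you prespecified otherwise. Higher basal lowers percent stimulation even when the agonist response is unchanged, which may explain your disappearing result. Report basal and percent too.
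4. Fit a mixed model with group, region and their interaction. In R, with lmerTest loaded, use lmer(net ~ group * region + film + (1|rat)), with film as a factor. Prism's mixed-effects analysis is a reasonable alternative without the film term.
5. Compare groups within regions using emmeans, applying Holm correction across all five. If spread differs greatly between regions, use Welch tests on rat means with the same correction.
6. Keep the rat with missing accumbens sections, without imputing values, and state the reduced n there.

Plot individual rats and give differences with 95% confidence intervals. Run the same model on basal binding, since that may be a finding itself, and describe any effect seen only in percentages as dependent on normalization.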